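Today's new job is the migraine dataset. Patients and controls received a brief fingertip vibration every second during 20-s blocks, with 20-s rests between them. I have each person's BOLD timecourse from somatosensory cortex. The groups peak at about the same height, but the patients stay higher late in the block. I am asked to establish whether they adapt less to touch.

Ordinarily I would divide late by early, but each vibration's undershoot subtracts from later responses, so shallower undershoots alone could keep patients higher. Against the 4 s before onset, I will average 4–6 s (transient), 12–20 s (sustained), and 26–30 s (post-block offset). Then I will compare sustained responses in offset-matched subgroups and fit sustained ~ group + transient + offset. A gap surviving with comparable transients and offsets makes reduced adaptation more credible. If it disappears, I cannot claim that, although adjustment can also remove real effects.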